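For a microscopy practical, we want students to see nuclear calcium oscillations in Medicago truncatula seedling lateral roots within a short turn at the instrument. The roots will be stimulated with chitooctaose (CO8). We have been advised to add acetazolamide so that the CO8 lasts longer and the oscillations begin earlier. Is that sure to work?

Yes. In these roots, acetazolamide slows CO8 loss and brings oscillations on sooner. Without it, about half the CO8 leaves the solution within 10 minutes, and the response starts later, although wild-type roots still oscillate at 10 nM. Expect partial protection, and some variation between roots.

1. Put roots in 1 mM acetazolamide 30 minutes before each turn, so that pretreatment takes no microscope time.
2. Include 1 mM acetazolamide in the CO8 solution, so that adding it does not dilute the inhibitor.
3. Prepare parallel roots in 0.1% DMSO, with solvent matched throughout. These show the natural timing.
4. Record a baseline before adding CO8. The drug causes no oscillations by itself, which students can see for themselves.
5. Have students record the CO8 dose as a starting concentration, since it falls in both treatments.
6. Display treated and control traces together. The earlier start may reflect surviving CO8 or a more responsive root, so label the traces by treatment, and use the treated roots for the live demonstration.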